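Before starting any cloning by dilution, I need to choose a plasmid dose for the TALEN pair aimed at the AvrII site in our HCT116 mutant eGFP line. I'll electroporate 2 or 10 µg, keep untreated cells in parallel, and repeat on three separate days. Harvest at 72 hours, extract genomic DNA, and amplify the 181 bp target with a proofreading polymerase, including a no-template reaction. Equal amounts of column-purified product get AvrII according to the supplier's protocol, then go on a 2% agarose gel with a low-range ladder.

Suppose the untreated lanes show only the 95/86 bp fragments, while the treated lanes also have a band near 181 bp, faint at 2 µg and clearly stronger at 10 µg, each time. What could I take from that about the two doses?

The uncut band suggests that TALEN cutting and error-prone repair destroyed the AvrII site, more often at 10 µg. Incomplete digestion could also leave a 181 bp band, but it would have to affect only treated samples and track dose on three separate days. The substrate is purified PCR product in equal amounts, so cellular DNA modifications and electroporation residues are effectively gone, and the untreated product digests completely. That explanation is therefore implausible. Band intensity ranks the doses without giving an exact mutant frequency. Both doses disrupt the site, and 10 µg does so more efficiently, making it the better choice for dilution cloning.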